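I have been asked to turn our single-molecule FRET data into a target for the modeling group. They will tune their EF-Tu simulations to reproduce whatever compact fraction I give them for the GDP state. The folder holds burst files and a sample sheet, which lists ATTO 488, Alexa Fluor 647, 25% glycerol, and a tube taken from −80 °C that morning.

That tube was frozen after labeling. Thawed EF-Tu can unpredictably show an extra population at efficiency 0.9–1, even with glycerol, and the modelers would reproduce it as compact protein. Its size is not established, so I cannot subtract it, and cropping would lose real molecules. I will get freshly labeled, never-frozen protein, equilibrate it with GDP, and base the target on prompt replicate measurements. I will admit data from a thawed tube only if its fraction of doubly labeled molecules above 0.9 matches those replicates within their variation.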